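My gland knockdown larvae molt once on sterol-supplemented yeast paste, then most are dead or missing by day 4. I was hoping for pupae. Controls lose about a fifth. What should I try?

My best bet is that the rescue is only partial, with handling losses on top. RNAi leaves some gland activity, so extra sterol can push larvae through one molt even when the whole ecdysone pathway is weak. A true supply defect, such as Npc1a knockdown, should develop almost normally on cholesterol. Losing a fifth of controls suggests escape or drowning too.

Fix the handling first. Put 15 to 20 newly hatched larvae on a small dab of stiff paste on agar, in a tightly closed, humid dish with pinholes. Count and stage daily, checking the lid, rim and paste, because corpses disappear quickly in yeast.

Next, suspect stale or insufficient sterol. Try about 0.5% by wet weight in heat-killed yeast, let the ethanol evaporate, and replace it daily. Keep 7-dehydrocholesterol dark, since it oxidizes readily.

The block may also lie partly downstream of your sterol, or the gland may be deteriorating. To tell, run vehicle, fresh sterol, ecdysone from hatching, and sterol followed by 20-hydroxyecdysone (about 0.3 mg/g) after the first molt, with controls on each. Compare the fractions in third instar just before controls pupariate. If fresh sterol matches ecdysone, it was delivery. If it leaves small, stalled second instars while hormone gives third instars, sterol probably cannot restore enough gland output. Larvae dying with doubled mouth hooks have started a molt and failed to finish, so try 6 to 8 hour hormone pulses.

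If nothing helps, check for driver expression outside the gland and try a second hairpin or weaker knockdown at 22°C. Meanwhile, the fraction reaching third instar is a perfectly usable endpoint.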